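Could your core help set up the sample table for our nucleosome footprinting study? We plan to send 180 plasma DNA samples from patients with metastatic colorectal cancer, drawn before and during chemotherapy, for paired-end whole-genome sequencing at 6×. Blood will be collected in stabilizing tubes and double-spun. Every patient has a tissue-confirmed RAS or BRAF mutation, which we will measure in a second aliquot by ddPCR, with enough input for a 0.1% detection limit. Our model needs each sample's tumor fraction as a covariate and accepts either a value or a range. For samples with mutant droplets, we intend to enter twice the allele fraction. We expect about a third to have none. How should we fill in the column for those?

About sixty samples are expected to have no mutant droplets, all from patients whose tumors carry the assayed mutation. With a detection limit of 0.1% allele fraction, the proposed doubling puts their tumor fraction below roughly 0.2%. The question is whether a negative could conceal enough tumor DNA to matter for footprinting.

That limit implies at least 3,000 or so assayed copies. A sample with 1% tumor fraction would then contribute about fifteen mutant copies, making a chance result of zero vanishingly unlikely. That calculation excludes only bad luck, however. What if the DNA being shed lacks the allele, or the assay fails to report it? More input would then make no difference, and the tumor fraction could be far above 0.2%.

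Since these drivers are usually clonal, first principles would not tell me to expect this often. There is experimental evidence, though not much, that some negatives nevertheless show substantial tumor signal across the genome. Their frequency is uncertain, and heterogeneity and assay failure remain only possible explanations. Inspecting the negatives' copy number profiles would show whether this cohort contains any.

Copy number also suits this covariate because it relies less on the fragmentation patterns being studied. Its weakness is the low end, where ichorCNA may return zero or stall around 5%, depending on the dataset.

I would therefore run ichorCNA on each negative and enter its estimate when it lies clearly above the pipeline's floor. The others should get an interval from zero to that floor. The one check is to measure the floor with both held-out healthy samples and known low-burden patient samples, since healthy plasma alone may understate it. I am confident in assigning entries individually, though the low ones will remain imprecise.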